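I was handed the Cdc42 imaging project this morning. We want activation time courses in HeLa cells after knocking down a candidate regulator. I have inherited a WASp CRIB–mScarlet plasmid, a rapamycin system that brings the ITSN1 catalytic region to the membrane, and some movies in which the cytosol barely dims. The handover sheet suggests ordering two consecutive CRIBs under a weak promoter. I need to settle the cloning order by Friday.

My readout needs a sensor that starts in the cytosol, and that is where the suggested order worries me. Consecutive WASp CRIBs already line the plasma membrane in unstimulated HeLa cells, and a weak promoter does not rescue them. I could mistake that rim for Cdc42 activity and would probably lose response range too. The evidence is only qualitative, for one construct, so I will inspect my own baselines.

I will order CRIB–mScarlet–CRIB and dimericTomato–CRIB instead, keeping our present plasmid as the reference. Both supply two domains while partly preventing the rim.

First I will compare dim, untreated cells with cells expressing free fluorescent protein and drop any strongly outlined design. Then I will film five minutes of rapamycin treatment and compute 100 × (1 − after/before) from background-corrected cytosolic intensities. I expect roughly 15% depletion for our reference, 20% for the sandwich and 30% for the dimer, making the dimer my first choice.

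Before the knockdowns, I also need a rising membrane-to-cytosol ratio, a membrane marker to exclude shape changes, and Rac and Rho activator controls.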